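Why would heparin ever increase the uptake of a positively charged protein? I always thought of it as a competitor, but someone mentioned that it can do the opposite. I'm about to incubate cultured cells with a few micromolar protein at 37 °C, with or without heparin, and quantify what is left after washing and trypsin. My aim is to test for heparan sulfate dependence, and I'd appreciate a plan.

Probably because long chains collect the protein into large complexes that are endocytosed. With one cationic protein on CHO cells at 37 °C, low doses of 12 kDa heparin give up to fivefold more signal, and high doses block uptake. Particles form at a boosting dose, and a short fragment gives neither particles nor a boost, which fits that explanation. Some signal could come from trypsin-resistant surface clumps, although the same dose inhibits at 4 °C, which points toward real entry.

Your plan needn't depend on the mechanism. Low doses inhibit a different cationic peptide, and stoichiometry is no dependable guide, so measure the direction yourself. In your own medium, test zero heparin alongside roughly 25, 8, 3 and 1 proteins per chain. Increase the heparin further if necessary, and choose an inhibiting dose for competition. Verify any increase by confocal imaging with external fluorescence quenched.

Then leave heparin out and compare untreated cells with cells given heparinases I–III (0.1 U/mL, 1 h, 37 °C). Draw your conclusion about dependence from that pair.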